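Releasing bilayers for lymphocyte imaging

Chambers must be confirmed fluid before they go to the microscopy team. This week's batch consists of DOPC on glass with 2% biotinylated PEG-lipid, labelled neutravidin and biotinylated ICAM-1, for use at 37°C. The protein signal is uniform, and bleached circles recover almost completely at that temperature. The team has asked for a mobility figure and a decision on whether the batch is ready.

Protein coupling can apparently create hidden gel domains when a bilayer is within several degrees of its melting range. DOPC melts near −17°C, more than fifty degrees below this assay, so the routine fluorescence check is sufficient.

1. Inspect several fields in each chamber. Dark holes or bright specks can indicate incomplete coverage, unfused vesicles or aggregated protein.

2. Subtract background and correct the curves against an unbleached region, because fading during acquisition makes recovery look incomplete.

3. Work out the mobile fraction as (final − postbleach)/(prebleach − postbleach). A value near one shows that little of the protein is stuck.

4. Report mobility as D = 0.224w²/t, taking w as the spot radius and t as the time to half recovery. Use only brief, uniform circular bleaches, since the formula assumes them.

5. Compare the value with earlier batches to catch problems with glass cleaning or lipid stocks.

6. If these checks pass, release the chambers as fluid bilayers with mobile ICAM-1. No additional phase characterization is needed.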